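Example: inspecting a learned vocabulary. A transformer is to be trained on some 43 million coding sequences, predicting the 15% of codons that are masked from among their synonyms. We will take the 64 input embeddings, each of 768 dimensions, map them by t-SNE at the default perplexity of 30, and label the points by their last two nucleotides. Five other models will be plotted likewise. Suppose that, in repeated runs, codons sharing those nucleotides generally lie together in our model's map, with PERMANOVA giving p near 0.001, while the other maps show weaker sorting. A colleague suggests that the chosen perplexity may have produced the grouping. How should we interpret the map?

The t-SNE algorithm converts distances between embeddings into neighbour probabilities, then arranges points in two dimensions so that neighbours tend to stay together. Perplexity sets roughly how many neighbours each point attends to. With 64 codons, a value of 30 takes in nearly half the vocabulary, so the map reflects fairly broad relationships. Changing it can tighten, split or merge the visible islands, which is why their sizes and the gaps between them should not be read literally.

Could that setting have produced the grouping? The algorithm sees only the vectors, and the nucleotide labels are added afterwards. A poor perplexity can make clumps out of noise, especially at very low values, but it has no way to fill those clumps with codons sharing an ending unless the vectors carry that information. There are 16 endings with four codons each, and accidental clumps would mix them. PERMANOVA addresses this by shuffling the labels over fixed points, and a p near 0.001 means that shuffled labels almost never sort as well. Repeated runs also make a lucky starting layout implausible, and the other five models were plotted with the same setting. A different perplexity might make the pattern look sharper or blurrier, but the colleague's suggestion does not explain why it is there.

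We should therefore read the map as showing real structure: our model's input embeddings tend to place codons with the same last two nucleotides near one another, and this organisation is more evident than in the other models' maps. It is not simply a grouping by amino acid, since codons that share an ending differ at the first position and mostly encode different amino acids. It also makes sense for the training task, because choosing among synonyms depends largely on the third base and its neighbouring sequence.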